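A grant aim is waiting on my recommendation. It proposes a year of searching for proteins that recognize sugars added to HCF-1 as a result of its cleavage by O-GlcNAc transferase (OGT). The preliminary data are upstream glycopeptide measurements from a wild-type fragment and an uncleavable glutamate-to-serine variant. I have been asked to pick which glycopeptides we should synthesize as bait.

Before picking bait, I need evidence that any sugar depends on cleavage. The serine variant still docks OGT and grips it harder, so it could lose sugars simply by detaining the enzyme. That mechanism is unproven in cells, but I can test the premise. I will restore the glutamate, disable docking with alanines at repeat threonines 17, 19, 21 and 22, and separately remove the repeat. If both resist cleavage yet keep wild-type glycoform fractions, the aim needs rewriting. Only shared changes nominate bait, and even those might reflect lost recruitment.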